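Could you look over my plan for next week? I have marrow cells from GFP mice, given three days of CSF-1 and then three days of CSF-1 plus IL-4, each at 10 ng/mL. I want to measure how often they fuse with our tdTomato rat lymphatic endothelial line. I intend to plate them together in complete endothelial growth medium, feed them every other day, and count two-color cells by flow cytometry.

Take the serum away once the cells have attached, because it suppresses fusion. Plate them 1:1 in 10% fetal bovine serum overnight, rinse three times with calcium- and magnesium-free DPBS, and give them five days in low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no growth factors. Expect around a tenth of live, single tdTomato cells to carry GFP, and use imaging to distinguish hybrids from engulfment. Regular feeding with complete endothelial medium would probably leave you few hybrids. That medium is untested, though, so run a few wells of it alongside.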